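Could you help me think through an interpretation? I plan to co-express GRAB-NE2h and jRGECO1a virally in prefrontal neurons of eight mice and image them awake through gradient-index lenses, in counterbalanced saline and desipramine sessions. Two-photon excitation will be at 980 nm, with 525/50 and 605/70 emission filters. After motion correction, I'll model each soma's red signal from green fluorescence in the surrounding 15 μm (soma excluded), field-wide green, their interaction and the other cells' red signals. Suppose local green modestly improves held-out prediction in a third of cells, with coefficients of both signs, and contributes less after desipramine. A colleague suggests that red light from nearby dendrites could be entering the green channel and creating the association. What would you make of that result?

Your green filter passes about 500–550 nm, whereas jRGECO1a's red emission peaks near 590–600 nm and is negligible below 550 nm. Dendrites in the surrounding ring may well share the soma's activity, but with normal filter blocking, far too little of their red light reaches the green detector to compete with GRAB fluorescence, which is well excited at 980 nm. Leakage would also tend to give positive coefficients, whereas yours have both signs.

I would therefore read the result as showing that the local norepinephrine signal carries modest information about activity in a subset of neurons, beyond the field-wide signal and the other cells, and that this contribution weakens when reuptake is blocked.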